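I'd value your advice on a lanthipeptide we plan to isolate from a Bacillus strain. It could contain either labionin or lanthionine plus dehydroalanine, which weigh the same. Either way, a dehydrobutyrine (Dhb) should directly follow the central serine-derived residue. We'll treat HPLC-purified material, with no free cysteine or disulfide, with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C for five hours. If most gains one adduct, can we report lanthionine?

A mixed disulfide would be many reviewers' first objection, but your material has no cysteine available to make one.

My concern is that both candidate structures contain a second possible target, enclosed in a ring. An assignment by reactivity works only if that target stays silent, and its behaviour in open chains can't guarantee this. Should your Dhb take up the thiol, you would credit the adduct to dehydroalanine and publish the wrong crosslink.

Labionin can cause exactly that reaction. Despite its quaternary carbon, it strongly activates the following Dhb in one known scaffold, probably by deforming it. Your conditions give over 70% adduct there, while leaving linear Dhb alone. I can't promise the same for your peptide, but one adduct would be compatible with either structure.

Settle the crosslink by hydrolysis, derivatization and LC-MS. Also sample the thiol reaction at one hour as well as five. If the crosslink proves to be labionin, a single +78.01 Da species that rises steadily can be reported as consistent with activated Dhb.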